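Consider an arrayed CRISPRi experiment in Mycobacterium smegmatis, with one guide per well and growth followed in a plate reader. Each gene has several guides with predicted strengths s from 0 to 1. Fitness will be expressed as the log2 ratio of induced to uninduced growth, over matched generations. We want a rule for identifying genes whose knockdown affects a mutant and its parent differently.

Each well samples a fitness curve f(s). Define D(s) = f_mutant(s) − f_parent(s). Signed area integrates D from 0 to 1, so a gap of height d and width w contributes only dw. A narrow gap at the weak end contributes little, whereas D(0) retains its height, provided neither intercept is fixed.

This dilution possibly explains why area can miss already sensitive genes lacking a dose response in pooled M. tuberculosis screens. Your plates may behave differently, so cover both cases: estimate area and D(0), and nominate genes when either 95% posterior interval excludes zero.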